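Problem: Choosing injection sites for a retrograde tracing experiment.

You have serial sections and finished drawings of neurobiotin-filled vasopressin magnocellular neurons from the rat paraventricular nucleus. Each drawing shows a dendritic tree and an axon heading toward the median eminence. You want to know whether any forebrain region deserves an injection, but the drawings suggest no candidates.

Possible cause: Tracing assumed one axon, so additional ones were drawn as dendrites.

Remedy: Retrace every process from the soma and proximal dendrites to its tip. Long untapered courses, profuse thin beaded branches or vesicular glutamate transporter 2 indicate axon-like processes. List independent origins, collaterals and doubtful beaded offshoots separately. Where staining stops at the stria medullaris, fornix or internal capsule, examine the tract and its destinations for renewed label. Then choose sites, flagging interrupted routes as inferred. Extra axons are documented in few cells, so verify each origin through focus.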